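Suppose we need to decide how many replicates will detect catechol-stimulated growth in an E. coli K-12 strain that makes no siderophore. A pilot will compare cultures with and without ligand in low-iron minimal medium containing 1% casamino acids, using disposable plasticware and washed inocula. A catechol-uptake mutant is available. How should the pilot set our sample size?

Iron leaching from glass is no concern, since the vessels are plastic.

The calculation, however, depends on a difference from a control containing an undefined ingredient. If that ingredient duplicates the treatment, the difference shrinks. Binding proteins can similarly show no stabilisation by their real ligand, probably because they come already loaded by their production host.

Here the pilot could underestimate the benefit and call for needless replicates. Casamino acids can contain catechol-like iron carriers that sustain siderophore-null staphylococci, though not their uptake mutants, without added ligand. For E. coli this remains a possibility.

Test it before counting replicates. Grow parent and mutant without ligand, with and without casamino acids, each with and without about 20 µM FeCl₃. If the supplement favours the parent and iron closes the gap, confirm by complementation and drop the supplement. Estimate effect size and variance only in a medium where both strains grow poorly unaided.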